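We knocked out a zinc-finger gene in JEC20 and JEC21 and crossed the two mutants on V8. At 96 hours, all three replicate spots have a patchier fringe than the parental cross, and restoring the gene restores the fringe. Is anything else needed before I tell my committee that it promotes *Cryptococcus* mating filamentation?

Yes, the direction is still open, because complementation only links the phenotype to the gene. A repressor knockout may sprout filaments within roughly 8 hours and nevertheless look patchier by day four.

Dilute both crosses equally and spread them thinly on V8-coated slides. At 8–9, 18 and 44 hours, count filaments per microcolony in the sparse middle. Claim promotion if the knockout lags and makes fewer. If it leads and makes more, report repression.

Not every lab sees this reversal, so see whether early pheromone expression backs your answer.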